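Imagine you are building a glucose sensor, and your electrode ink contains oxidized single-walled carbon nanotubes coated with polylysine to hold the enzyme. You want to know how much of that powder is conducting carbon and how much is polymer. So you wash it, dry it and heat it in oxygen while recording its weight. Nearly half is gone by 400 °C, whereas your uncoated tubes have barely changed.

Is it half polymer, then? It might be only a quarter, or less. Amine-rich coatings seem to take the tubes with them as they burn, and your blank had no coating to do that.

So follow the nitrogen. Get elemental analyses of the powder, the uncoated tubes and the polylysine salt you actually used. Subtract the tubes' nitrogen percentage from each of the other two, then divide the powder's excess by the polymer's. That is your polymer fraction. The evidence for early burning is indirect and comes from other coatings, so compare your answer with the weight loss.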